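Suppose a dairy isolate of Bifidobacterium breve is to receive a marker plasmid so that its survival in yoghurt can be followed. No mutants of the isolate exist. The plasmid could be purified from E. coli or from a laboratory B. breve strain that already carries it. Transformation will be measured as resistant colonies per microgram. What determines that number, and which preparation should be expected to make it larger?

The two B. breve strains need not share restriction systems. Colonies equal molecules entering, times the fraction escaping cleavage, times the fraction establishing. Escape depends on methylation suiting the recipient, which its own restriction-deficient derivative would supply but a relative may not. In B. longum DSM 20219, a same-species donor does worse than unmethylated DNA. Holding the cell batch, plasmid and gel-checked dose constant leaves source as the variable. So start with dam⁻ dcm⁻ E. coli plasmid, compare it in triplicate with ordinary E. coli and B. breve preps, and adopt the clear winner, or the easiest if they tie.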